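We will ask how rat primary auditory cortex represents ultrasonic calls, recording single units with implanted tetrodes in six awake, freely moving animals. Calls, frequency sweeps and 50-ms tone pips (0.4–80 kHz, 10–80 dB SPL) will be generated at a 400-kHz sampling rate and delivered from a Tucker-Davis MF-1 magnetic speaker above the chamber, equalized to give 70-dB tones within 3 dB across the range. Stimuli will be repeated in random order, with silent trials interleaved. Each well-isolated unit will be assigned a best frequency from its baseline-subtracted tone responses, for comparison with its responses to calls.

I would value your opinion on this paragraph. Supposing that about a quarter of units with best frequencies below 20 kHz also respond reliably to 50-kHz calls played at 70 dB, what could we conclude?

I'll follow the call from waveform to spike, looking for anywhere its energy could end up below 20 kHz. Sampling at 400 kHz represents it comfortably, so aliasing is no concern. The speaker comes next, and equalization fixes the intended level without guaranteeing spectral purity. Could low-frequency units be hearing distortion?

Harmonics of a 50-kHz call fall at 100 kHz and above, which is the wrong direction. Difference tones need simultaneous components, whereas these calls are mostly single, frequency-modulated whistles. Distortion of their envelope lands mainly at very low frequencies, where rats hear poorly, and smooth onsets produce little splatter. To recruit a quarter of these units, I would want a product of roughly 30 dB SPL or more within their receptive fields. That seems unlikely from such a signal at a moderate 70 dB. A microphone recording of the playback would document this, and would also reveal any background noise carried over if the calls come from recordings.

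From the speaker, the sound travels to a moving head. Ultrasound is directional, so position and ear angle will change the received level. With randomized presentation, that mainly adds variability and loses responses, and it is unlikely to turn many ultrasonic units into apparently low-frequency ones.

Finally, spikes become a best frequency, and here most of the information is left behind. That number marks the peak of a receptive field, which at 70 dB can be broad or have several peaks. Cortical neurons can also respond to modulation more strongly than to brief pips, so a real response far from the peak is plausible.

I think the design is sound, and I would conclude that about a quarter of these low-best-frequency units really respond to ultrasonic calls, so best frequency alone does not identify which neurons carry them. That does not establish selectivity for vocalizations. Your existing 50-kHz tone and sweep responses will show how much is explained by broad tuning or frequency modulation.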